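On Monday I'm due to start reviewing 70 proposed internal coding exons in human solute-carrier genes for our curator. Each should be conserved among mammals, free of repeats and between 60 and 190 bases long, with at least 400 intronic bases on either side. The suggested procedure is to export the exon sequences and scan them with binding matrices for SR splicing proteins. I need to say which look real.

That export would lose useful evidence. Around real human coding exons, introns average more silencers and fewer enhancers than around unused lookalikes, the reverse of the pattern inside. I'll export 120 extra bases upstream and 106 downstream, all on the sense strand.

I'll also replace the matrices with the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers, which discriminate better in human exons.

Each list needs two covered fractions. De comes from the exon without its first and last 3 bases. Di comes from the outermost 100 bases of both extensions, pooled. Then I'll take (De − Di) / max(De, Di), writing zero if both are empty of motifs.

Silencers matter most here, since flanks improve their accuracy by roughly ten points, against a few for enhancers. Each score is still only about 70% accurate on balanced human sets, so passing won't prove splicing. I'll send the curator candidates below −0.216 for silencers or above +0.136 for enhancers as priorities for transcript confirmation.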